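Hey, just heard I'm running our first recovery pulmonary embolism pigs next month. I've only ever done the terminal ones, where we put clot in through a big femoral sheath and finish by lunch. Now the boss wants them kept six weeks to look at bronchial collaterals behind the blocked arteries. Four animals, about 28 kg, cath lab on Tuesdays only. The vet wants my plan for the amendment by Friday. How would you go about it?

I'd plug the left caudal lobar artery, since pigs lyse fresh clot and collaterals need a lasting obstruction. Oversize a vascular plug by 30 to 50%, with packed coils as backup. Sterile size 0 silk also lasts and is cheaper, but is less precise, and its inflammation could confound collateral growth. Flush 15 cm strands in singly with saline until occluded (allow 15 to 30), stopping if output or systemic pressure falls or mean pulmonary pressure exceeds 40 mmHg. Do one pig the first Tuesday and the rest over the next two, booking each terminal study six weeks later.

Use sterile technique, ventilated isoflurane anesthesia, cefazolin at about 22 mg/kg, and an ultrasound-guided femoral venous sheath sized to the plug, usually 6 to 8 Fr. Give 100 IU/kg heparin, record pressures, deploy, and confirm occlusion after ten minutes. Compress the site for 10 to 15 minutes and recover them warm, with buprenorphine and no further anticoagulant.

In the amendment, cover arrhythmia, bleeding, device migration, infarction and infection. Specify checks twice daily for three days, then daily, with endpoints for respiratory distress, significant hemoptysis, unresponsive fever and persistent anorexia. Ask for one replacement animal.

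At six weeks, confirm occlusion and image the bronchial arteries by aortography or systemic phase CT, since a pulmonary injection won't show them. Then fix the lungs inflated, using the right as the control. They may weigh 50 kg by then, so check pen space.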